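A neuroscientist might reasonably expect destroyed nerve fibres to stay destroyed. But after a local lesion in rat orbitofrontal cortex, serotonin can return to normal within about three months, probably through regrowth. An assay at that point wrongly suggests that the lesion failed.

A microbiologist might expect longer feeding to give more labelling. Yet in non-growing yeast supplied only with labelled formate, metabolites can lose label after the first day, probably as the cells starve. Both scientists measure after an early effect has been overtaken.

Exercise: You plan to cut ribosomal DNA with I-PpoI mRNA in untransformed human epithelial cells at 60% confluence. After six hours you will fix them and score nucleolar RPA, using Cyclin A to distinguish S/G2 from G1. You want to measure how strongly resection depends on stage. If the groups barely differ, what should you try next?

Solution: Hours pass unobserved between stimulus and readout, enough for a difference to come and go. Similar RPA scores resemble the restored serotonin or diluted label, since they say little about what came before. Here the slower group rises to meet the faster, so you would underestimate the dependence.

It is a particular fact of this system that S/G2 cells account for nearly all resection in the first two hours, while G1 cells start at about four, possibly because their breaks are continually recut. Repeat with fixations at 0, 1, 2, 4 and 6 hours. Verify similar damage by γH2AX, and test stage dependence at 1–2 hours. If the curves split and then merge, report prompt S/G2 resection and delayed G1 resection as distinct results.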